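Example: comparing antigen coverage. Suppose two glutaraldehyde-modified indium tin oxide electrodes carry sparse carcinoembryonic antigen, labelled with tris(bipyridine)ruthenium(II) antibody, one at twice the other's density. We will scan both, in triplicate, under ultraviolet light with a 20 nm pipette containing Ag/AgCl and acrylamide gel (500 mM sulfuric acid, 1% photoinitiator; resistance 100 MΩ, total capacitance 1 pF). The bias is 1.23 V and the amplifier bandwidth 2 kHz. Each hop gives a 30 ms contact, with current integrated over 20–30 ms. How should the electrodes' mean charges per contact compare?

The electrode oxidises each ruthenium label within the pipette's footprint, and photogenerated radicals reduce it again, so one label delivers electrons repeatedly. Charge therefore tracks the number of labels contacted. Could the charging spike on landing swamp this small signal? Its time constant is 100 MΩ × 1 pF, or 0.1 ms, and the amplifier responds about as quickly. Integration begins roughly 200 time constants later, when the spike has vanished.

Averaged over all contacts, including empty ones, the denser electrode should give about twice the charge above background. With sparse antigen, this comes mainly from twice as many contacts finding a label, while individual positive contacts give similar charges.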